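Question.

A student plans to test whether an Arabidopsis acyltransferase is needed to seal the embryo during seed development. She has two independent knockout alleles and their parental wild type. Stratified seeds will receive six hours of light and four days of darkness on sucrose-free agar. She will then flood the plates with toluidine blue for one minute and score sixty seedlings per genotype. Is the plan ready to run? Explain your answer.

Model answer. An unrelated background mutation is an obvious concern, but agreement between two independent alleles would largely exclude it.

The weakness is that the conclusion concerns an earlier stage than the specimen does. A structure examined after further growth reflects both its construction and everything that has happened to it since, and one late observation cannot separate these.

These seedlings will have elongated greatly since leaving the seed. Such seedlings can admit dye even when embryos of the same genotype resemble wild type, possibly because a weak cuticle gives way as it is stretched. How often this occurs is unknown. The student risks assigning the enzyme a role in sealing embryos when the barrier fails only afterwards.

The plan is not ready until it includes direct staining of dissected embryos. She should mark flowers as they open and use a wild-type age series to find when embryos are fully expanded, still immature and largely dye-tight. Heart stage is too early despite its continuous-looking cuticle, as permeability only begins to drop around mid torpedo. After confirming that the mutants have reached the chosen stage, she should stain uninjured embryos in baskets for one minute in 0.05% toluidine blue with 0.4% Tween 20 and rinse five times. Leakage at both stages supports her hypothesis, whereas leakage confined to seedlings suggests a later failure.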